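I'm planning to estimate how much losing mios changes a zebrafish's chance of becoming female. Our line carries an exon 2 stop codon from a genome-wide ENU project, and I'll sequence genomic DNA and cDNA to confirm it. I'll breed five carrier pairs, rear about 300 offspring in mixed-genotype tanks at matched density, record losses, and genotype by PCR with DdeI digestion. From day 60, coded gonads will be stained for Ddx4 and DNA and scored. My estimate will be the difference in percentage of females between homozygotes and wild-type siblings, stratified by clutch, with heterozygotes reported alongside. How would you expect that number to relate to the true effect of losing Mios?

Zebrafish sex responds to family background, density and growth, so the first thing is whether the genotypes differ in anything besides mios. Siblings share tanks, you compare within clutches, and scoring is blind, which covers most of that. Your loss records and the expected 1:2:1 ratio will reveal any substantial selective death. A stop in exon 2 is likely to be a null, and the cDNA will show whether splicing bypasses it.

The ENU origin makes me pause, because the founder carried other mutations too. Could one of those produce the sex difference? Unlinked ones segregate independently of mios, so within a clutch they fall equally on homozygotes and wild types. To bias your estimate, a passenger would have to lie close enough to travel with the stop codon, damage a gene, and affect sex development. An ENU founder carries roughly tens of seriously disruptive mutations across 25 chromosomes, so the expected number tightly linked to mios is below one, and only a small minority of genes appreciably affect sex. That combination is unlikely enough that I wouldn't change the design or discount the result.

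That leaves precision. From 300 offspring you should get about 75 homozygotes, 150 heterozygotes and 75 wild types, before losses. If about half the wild types are female, the standard error of the difference will be roughly 6 to 8 percentage points. A fall from 50% female to nearly none would be unmistakable, while a 10-point shift would be hard to resolve.

I'd expect your number to be an essentially unbiased estimate of the effect of losing Mios in this background and under your rearing conditions, with a 95% margin of roughly 11 to 16 percentage points either way.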